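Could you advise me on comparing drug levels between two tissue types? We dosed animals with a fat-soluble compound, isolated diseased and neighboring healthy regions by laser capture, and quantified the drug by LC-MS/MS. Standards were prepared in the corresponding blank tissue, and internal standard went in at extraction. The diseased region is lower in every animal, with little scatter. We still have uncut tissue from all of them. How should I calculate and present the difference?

Laser-captured samples can under-report drug by different amounts in different tissues, even reversing their order. Standards added at extraction miss earlier losses, and low scatter shows only precision.

Hand-dissect both tissue types from your uncut material and assay them as homogenates. For each type, calculate f as the geometric mean of each animal's laser-capture/homogenate ratio. Present the raw diseased-to-healthy ratio multiplied by f(healthy) / f(diseased), labeled as corrected, with an interval reflecting both factors. Until you have those measurements, claim only that the compound reaches both regions.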